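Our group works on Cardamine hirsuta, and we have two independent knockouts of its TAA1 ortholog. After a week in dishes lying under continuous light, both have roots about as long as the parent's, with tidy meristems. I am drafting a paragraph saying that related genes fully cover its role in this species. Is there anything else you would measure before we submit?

Regrow the knockouts before claiming full redundancy. The Arabidopsis taa1 mutant, wei8, also has nearly normal root length on flat, lit plates. Yet when grown upright and moved from darkness to light, it develops poor gravitropism and degenerating meristems despite having intact related genes.

Sow both knockouts and their parent on the agar surface, with Arabidopsis wild type and wei8 as controls. After your usual germination treatment, hold the plates vertically at about 22°C for three dark days and then four days of continuous light. Photograph them and divide each root's downward progress by its length, so that wandering gives values below one. Score meristem size and degeneration in confocal images of propidium iodide-stained tips.

If wei8 stays nearly normal, vary orientation and lighting until the controls separate. Confirm any Cardamine defect by rescue or auxin measurement under the same conditions.

Support for this approach comes mainly from one Arabidopsis mutant, so try other timings in Cardamine too. If its roots remain normal, limit your claim to the conditions tested.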